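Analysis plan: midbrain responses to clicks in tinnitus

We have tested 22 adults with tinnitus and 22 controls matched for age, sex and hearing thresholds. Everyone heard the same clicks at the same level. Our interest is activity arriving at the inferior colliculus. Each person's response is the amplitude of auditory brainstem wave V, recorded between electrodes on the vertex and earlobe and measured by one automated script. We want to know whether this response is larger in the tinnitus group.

The fMRI amplitude of a tiny nucleus depends on which voxels its outline admits, and that dependence can differ between patients and controls. An increase seen with hand tracing and peak voxels can therefore disappear with a template and fixed voxels, so imaging comparisons should vary outline and selection separately.

Our amplitudes come from one electrode pair, with no boundary to draw or voxels to choose. We will proceed with the usual comparison, applying Welch's t-test to wave V amplitude and reporting both means and their difference with its 95% confidence interval.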